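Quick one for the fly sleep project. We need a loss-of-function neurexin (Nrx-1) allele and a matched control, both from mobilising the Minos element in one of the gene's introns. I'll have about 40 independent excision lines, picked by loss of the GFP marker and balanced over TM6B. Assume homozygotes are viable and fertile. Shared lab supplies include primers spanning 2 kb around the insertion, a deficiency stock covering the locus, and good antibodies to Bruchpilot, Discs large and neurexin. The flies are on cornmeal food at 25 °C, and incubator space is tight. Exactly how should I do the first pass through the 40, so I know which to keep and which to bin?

Loss of GFP tells you that the marker has gone, and little about the gene. Minos usually leaves cleanly or with a footprint of a few bases, and in a repair-proficient background flanking deletions are uncommon, plausibly a few percent of events or fewer. Because this insertion is intronic, a deletion must also reach an exon or something needed for expression or splicing. Forty lines should supply plenty of controls, but perhaps one null, and quite possibly none.

That makes the 2 kb PCR a weak basis for choosing mutants. It sees roughly a kilobase on each side if centred. A shortened product may represent a harmless intronic deletion, while a missing product could mean a large deletion, retained transposon or failed reaction. It is well suited to confirming the control, where sequence is exactly what you need.

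The neurexin antibody tests the property you actually want. Homozygotes are viable, so there is no balancer copy to obscure a loss and no need for 40 deficiency crosses occupying the incubator. Neurexin is neuronal, making heads a convenient source, and all the lines fit on about four gels. Bruchpilot or Discs large staining at synapses would require many dissections for an indirect, quantitative phenotype. Sleep would be worse, since selecting on it would bias your eventual experiment.

A blot could miss an inactive protein of normal size, but intronic excision should rarely produce one. Poor extraction could mimic a null, which Discs large on the same membrane will expose.

Blot ten heads from non-TM6B homozygotes per line for neurexin, alongside wild type, with Discs large as the loading control. Keep every line with absent, clearly reduced or truncated neurexin, plus three normal lines, and bin the rest. Sequence the 2 kb product from those three to choose the cleanest excision as your control. I am confident you will get a control, but there is a substantial risk of no null.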